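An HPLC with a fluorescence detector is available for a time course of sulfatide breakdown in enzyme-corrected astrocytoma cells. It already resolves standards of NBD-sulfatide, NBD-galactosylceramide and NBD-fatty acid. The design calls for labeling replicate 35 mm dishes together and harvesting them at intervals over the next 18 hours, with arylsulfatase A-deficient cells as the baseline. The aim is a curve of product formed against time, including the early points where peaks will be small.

Let U be the substrate internalized, f(t) the fraction degraded, and e(t) the fraction of product exported. Cells then contain U × f × (1 − e) of product, and medium contains U × f × e. Since e becomes large, a curve from cell extracts understates breakdown on any detector. Adding the compartments eliminates e:

Product formed = medium product + cell product = U × f.

When f is small, larger peaks require larger U. Sulfatide shares DNA's negative charge, and cationic FuGENE HD delivers roughly three to four times as much as the customary albumin carrier.

Therefore, take up 5 nmol NBD-sulfatide in 1.5 µL methanol per dish, combine with 1.5 µL FuGENE HD, and apply in phenol red-free medium for 6 hours at 37 °C. Wash and start the chase. At every harvest, pass the medium through conditioned C18, rinse with 4 mM hydrochloric acid, and elute with chloroform/methanol (1:1). Dry, redissolve and inject, running the cell extract separately.

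The gain has limited support, so verify uptake per milligram of protein and viability against albumin.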